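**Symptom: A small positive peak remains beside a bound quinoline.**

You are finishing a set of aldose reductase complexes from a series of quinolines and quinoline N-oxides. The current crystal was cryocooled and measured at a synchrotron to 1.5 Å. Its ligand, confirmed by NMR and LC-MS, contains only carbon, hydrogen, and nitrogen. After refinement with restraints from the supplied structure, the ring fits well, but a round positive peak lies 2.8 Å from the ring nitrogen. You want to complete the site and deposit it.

**Action:** Match this crystal to its compound's composition first, because that decides whether the usual restraints can stand. Here they can. The ligand contains no oxygen, so it is one of the plain quinolines.

Connectivity needs special attention when the compound added is a quinoline N-oxide. Its oxygen can move from nitrogen to a ring carbon, apparently during X-ray exposure, and a pure stock does not exclude that. The evidence is slight, but it justifies locating the oxygen in omit density for those members of the series. This ligand has no oxygen to migrate, so there is no reason to refine a competing quinolone or split the frames by dose.

Finish the site in the normal way:

1. Keep the restraints generated from the supplied structure.
2. Confirm the pose in the routine omit map, using the fused ring and its substituents to exclude a flip.
3. Inspect the peak's surroundings. A distance of 2.8 Å suits a hydrogen bond and is about twice the length of a covalent bond to oxygen. A round, separate peak there is most likely water. Check that it has sensible polar neighbors and no clashes.
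4. Add the water and refine. Keep it if the difference peak clears, its density remains convincing, and its B-factor is reasonable beside those of nearby atoms.
5. Validate the ligand's geometry, local density fit, and contacts as you would for any complex.
6. Deposit the ligand under the chemical definition of the supplied quinoline. If the water also contacts the protein, describe it as a bridging water.

No additional chromatography or caveat about isomers is needed for this structure.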